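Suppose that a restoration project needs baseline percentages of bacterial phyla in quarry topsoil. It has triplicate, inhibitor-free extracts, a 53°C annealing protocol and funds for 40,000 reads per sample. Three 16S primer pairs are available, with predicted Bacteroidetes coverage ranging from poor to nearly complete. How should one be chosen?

Humic inhibition, the usual concern with soil, can be dismissed because these extracts are clean. What matters is that proportions will be read from copies of a mixture. Members recovered inefficiently shrink, and everything else swells to fill the total. In human genome sequencing, similarly, real duplication junctions can attract few accurate short reads, probably because they sequence poorly.

Here each phylum's share depends on how it amplifies against the community average, which a database cannot supply. Bacteroidetes might even gain, perhaps because their competitors match worse, and the baseline would then record an exaggeration as a minimum.

Predicted coverage does not reliably give even the direction of bias. Score the pairs by both weighted penalties and plain mismatch counts, which may track sequencing better. Sequence the same triplicates with all three, and run qPCR on them for total bacteria, Bacteroidetes and the dominant groups. Divide each read share by its qPCR share, and favour the pair whose ratios stay nearest one, penalising excesses as well as deficits.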